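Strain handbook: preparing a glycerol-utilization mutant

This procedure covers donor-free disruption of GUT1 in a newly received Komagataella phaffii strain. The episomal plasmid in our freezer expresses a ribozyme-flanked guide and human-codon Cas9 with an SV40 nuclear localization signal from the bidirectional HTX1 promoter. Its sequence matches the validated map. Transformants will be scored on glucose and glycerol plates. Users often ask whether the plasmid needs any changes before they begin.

Use the plasmid as it is. SV40 becomes a problem in this yeast with human-codon MAD7, which usually needs the host's Set7 signal paired with a validated coding sequence. This plasmid encodes Cas9, which SV40 serves well.

1. Transform it alongside empty vector, so that you can judge transformant yield.
2. Patch 40–70 random colonies onto both media, because GUT1 mutants grow normally on glucose but poorly on glycerol.
3. Sequence several poor growers, since growth alone does not prove disruption.
4. Cure a confirmed clone of the plasmid to end nuclease expression.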